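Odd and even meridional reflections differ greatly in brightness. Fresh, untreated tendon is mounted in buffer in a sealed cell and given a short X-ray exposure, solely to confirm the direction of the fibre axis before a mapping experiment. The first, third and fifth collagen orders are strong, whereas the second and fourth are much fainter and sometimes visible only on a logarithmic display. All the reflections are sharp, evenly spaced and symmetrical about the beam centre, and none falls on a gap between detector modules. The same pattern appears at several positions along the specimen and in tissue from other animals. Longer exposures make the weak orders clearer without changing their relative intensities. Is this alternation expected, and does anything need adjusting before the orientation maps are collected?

Yes, this alternation is expected for native, hydrated tendon, and nothing needs correcting.

Each collagen repeat of about 67 nm contains a denser overlap region and a less dense gap region, each occupying roughly half the period. A step profile with exactly equal halves produces only odd orders. In wet tendon the overlap is about 0.46 of the period, so the even orders are present but faint. Longer exposures simply improve their counting statistics, as you found.

Go ahead with the maps, taking the fibril direction from the azimuthal position of a strong reflection and the spread of orientations from its azimuthal width. The third order is usually convenient because it is well clear of the beamstop, while the first allows shorter exposures if it is cleanly resolved. Subtract the local background using rings just inside and outside the peak, and use the same order throughout. Set the exposure for that reflection, since bringing up the even orders only adds dose.

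Keep the cell sealed and free of bubbles, and save your test pattern as a reference. Drying changes the relative intensities and shortens the period, so a repeat frame after mapping makes a handy hydration check.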